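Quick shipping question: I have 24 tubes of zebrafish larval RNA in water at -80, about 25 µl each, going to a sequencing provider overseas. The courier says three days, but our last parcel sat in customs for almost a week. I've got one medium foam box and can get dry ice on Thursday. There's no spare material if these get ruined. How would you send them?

I'd split every sample and ship half, packed to survive ten days. A medium foam box typically holds dry ice for only three to four days, so my first choice is to send the RNA dried.

1. Confirm that the provider accepts RNA stabilization tubes, such as GenTegra-RNA, and that about 12 µl meets their input requirement.
2. Thaw once on ice, take a little for concentration and integrity measurements, and return the backup halves to -80.
3. Dry the shipping halves in those tubes following the manufacturer's instructions, then bag them with desiccant for room temperature transport.
4. Have the provider check the customs paperwork and any permits, describing the contents as purified, noninfectious zebrafish RNA for research.
5. Dispatch on a Monday or Tuesday, avoiding holidays at either end.

If you can't get the tubes, add 0.1 volume of 3 M sodium acetate, pH 5.2, and three volumes of ethanol, plus glycogen. Precipitated RNA tolerates warming well, but the provider must agree to recover it and the courier must accept ethanol.

If the provider insists on frozen RNA, use a larger, thick-walled, vented box with 15 to 20 kg of dry ice, labeled UN1845, and a courier that replenishes it during customs holds. Arrange fresh ice for dispatch day, since much of Thursday's will be gone by Monday.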